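**Choosing a Gal80 line to spare ecdysis neurons from MIP-Gal4**

To exclude Drosophila CCAP neurons from the MIP-Gal4 pattern, the natural choice is CCAP-Gal80. However, in wandering third-instar larvae carrying MIP-Gal4 and UAS-mCD8-EGFP, CCAP-Gal80 leaves some EGFP in CCAP neurons of abdominal neuromeres 1–4. Burs-Gal80 and Pburs-Gal80, made from the co-expressed bursicon genes, each suppress the reporter there.

These cells, called CAMB neurons, express CCAP, allatostatin CC, MIP and bursicon. Expressing Kir2.1 with drivers that include them blocks the switch from pre-ecdysis to pupal ecdysis or delays it by over an hour.

The residual EGFP probably reflects Gal4 that remains active, although it could be reporter made before Gal80 accumulated. Why the Gal80 lines differ isn't established, so don't assume that the CCAP promoter is weak or that a co-expressed gene always makes a better Gal80 line.

The bursicon lines also work at pupal ecdysis, where either restores normal timing when CCAP-Gal4 drives Kir2.1. Their advantage over CCAP-Gal80, however, isn't established for pupae, behavior, or other drivers, insertions or cell types.

CCAP-Gal80 remains usable when MIP-Gal4 drives Kir2.1 and you only need the switch to ecdysis to occur. These animals still switch, and do so early. Don't take successful ecdysis as proof of complete suppression, or assume that CCAP-Gal80 protects the cells from other effectors, such as the cell-killing genes rpr and hid.

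When you need the CAMB neurons excluded from the pattern, do the following.

1. Use Burs-Gal80 or Pburs-Gal80 to suppress MIP-Gal4 in the CAMB neurons of abdominal neuromeres 1–4. Start with these lines when sparing the same cells at other stages or from similar drivers, too.

2. Check suppression with your own driver and UAS-mCD8-EGFP at the stage you will score, alongside a no-Gal80 control. Co-staining with anti-EGFP and anti-MIP works in larvae. Spared cells should be MIP-positive and EGFP-negative in every segment you need, while your targets retain EGFP.

3. Don't count on a bursicon line to cover the CCAP/MIP neurons of abdominal neuromeres 8–9, which lack bursicon. If they need protection and remain labeled, first try adding CCAP-Gal80 alongside the bursicon line, although this combination isn't established.

If your conclusion depends on MIP-Gal4 being off in the CAMB neurons, choose Burs-Gal80 or Pburs-Gal80 over CCAP-Gal80.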